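At 37°C, yeast cells gather one kinase subunit into visible spots, yet it is not enriched in the pellet when they are broken and centrifuged. Standard granule markers pellet normally. Its association probably collapses during breakage, since crosslinking beforehand reveals it. Robust components can thus survive processing that makes delicate ones seem absent.

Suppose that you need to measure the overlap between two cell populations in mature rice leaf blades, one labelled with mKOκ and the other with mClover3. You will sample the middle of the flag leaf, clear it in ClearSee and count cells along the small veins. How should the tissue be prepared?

Two labels will face the same extraction, and the survival of one says nothing about a less durable partner. Clearing takes the place of cell breakage, with mKOκ as the reassuring marker. If mClover3 fades, doubly labelled cells will look orange only, and overlap will be underestimated.

As in yeast, stabilise first, but follow the needs of the particular protein. In rice, 1.5 hours of fixation holds mKOκ, while mClover3 requires scraping and three hours.

1. Scrape the adaxial surface two or three times, keeping it wet.
2. Cut 5 mm segments into fresh 4% formaldehyde with 0.1% Silwet L-77.
3. Fix under vacuum for three hours, cycling five times initially and then every 15 minutes, even if the pieces sink.
4. Wash twice in PBS and clear.
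5. Before counting, check both colours against live scraped tissue from the same leaf at matched settings and depth.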